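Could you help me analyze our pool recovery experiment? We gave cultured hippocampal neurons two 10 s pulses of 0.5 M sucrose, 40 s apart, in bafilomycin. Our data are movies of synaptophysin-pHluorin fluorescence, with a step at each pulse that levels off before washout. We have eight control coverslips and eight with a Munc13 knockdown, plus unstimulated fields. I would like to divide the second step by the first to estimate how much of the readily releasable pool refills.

Your ratio is the right analysis. Paired sucrose responses can mislead in whole-cell voltage clamp, where sucrose may raise access resistance and shrink the second current. Your signal is fluorescence and passes through no pipette, so that problem cannot arise and needs no correction.

1. Align the frames, select boutons, and keep the same regions for both pulses. Subtract background, and use the unstimulated fields to account for baseline drift.

2. Measure each step as the stable fluorescence after washout minus the level immediately before that pulse. Bafilomycin blocks reacidification, so the signal accumulates and the second step needs its own baseline.

3. Average the bouton responses within each coverslip, then calculate recovery as ΔF₂/ΔF₁. The plateau during each pulse supports depletion of the pool. Make sure the camera was not saturated.

4. Compare control and knockdown using one value per coverslip, accounting for culture batch, and give the difference with its confidence interval. Show the first steps too, since the knockdown may alter initial pool size.

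Report the ratio as your estimate of the fraction refilled at 40 s.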